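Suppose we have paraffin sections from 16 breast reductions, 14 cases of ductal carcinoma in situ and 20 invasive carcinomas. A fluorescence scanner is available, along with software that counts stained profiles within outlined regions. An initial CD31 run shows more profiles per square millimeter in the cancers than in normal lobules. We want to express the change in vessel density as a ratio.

One would ordinarily divide the tumor CD31 density by the normal CD31 density. To see what that estimates, consider how a vessel enters the count: it must cross the section and stain above threshold.

With CD31 and CD36 both measured, a detected vessel is CD36-only, CD31-only or double-positive. Call these counts a, b and c. In area A, the combined density is

D = (a + b + c) / A.

CD31 sees only b + c. Defining m = a / (a + b + c), its density is D(1 − m). Hence

CD31 ratio = combined ratio × (1 − m in tumor) / (1 − m in normal).

The error cancels only when the missed fractions match. Yet most normal lobular capillaries can be CD36-only, whereas carcinoma vessels are predominantly CD31-only, with in situ lesions spanning both. If m were two-thirds in normal lobules and zero in tumor, equal densities would look like a threefold increase. Von Willebrand factor cannot close the gap, because those capillaries often lack it too.

The procedure follows from the terms.

1. To distinguish a, b and c, stain every section for both markers in separate channels, thresholding against controls that omit primary antibody.
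2. To define A, select fields anatomically and measure intralobular, interlobular and tumor stroma separately.
3. To keep a vascular, discard adipocytes by appearance. Validate a pilot set through laminin sheaths, single-file erythrocytes and connections with CD31-positive vessels.
4. To keep b vascular, use vimentin to help eliminate plasma cells.
5. To avoid duplicates, assign pericytes to their vessel and score each profile once.
6. Compute D, the three class shares and m for each group, then take ratios of D.

The algebra is exact, but m depends on the assay, and laboratories report conflicting patterns. Check yours by titrating CD31 on lobular capillaries and recalculating over reasonable thresholds.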